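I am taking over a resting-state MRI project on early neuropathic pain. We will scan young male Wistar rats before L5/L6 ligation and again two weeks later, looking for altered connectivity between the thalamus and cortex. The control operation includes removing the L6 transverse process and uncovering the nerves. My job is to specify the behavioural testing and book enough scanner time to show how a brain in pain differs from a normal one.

The standard move would be to show normal thresholds and weight bearing in shams and call their scans pain-free. The flaw is that both readouts can miss hyperalgesia. A fortnight after this surgery, at least a portion of young male Wistar shams react more strongly than naive rats to above-threshold forces on the operated side. Any related connectivity change shared with ligated rats could cancel out of my maps. Other labs' experience is mixed, so I have to find out what happens in our hands.

First, I need unoperated rats of matching age, going through the same testing and scanning.

Second, I need response intensity at both time points. I'll use filaments from 0.008 to 100 g on the hind sole, lightest first, with five touches per filament separated by at least 5 s. I have no evidence that this is the best series, but it is practical. It is also painful, so it goes after each scan.

Third, the scorer must not see scars. She will get coded recordings with the backs masked and mark each touch as 0 (no response), 1 (slight leg muscle contraction without movement), 2 (withdrawal), 3 (body moves away) or 4 (paw licked or bitten).

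Fourth, I'll draw each rat's curve of mean score against force and calculate the area past its preoperative threshold and above a score of 1.2. The day-14 area minus the baseline area is my outcome. I won't round losses up to zero, since that would manufacture a gain even in naive rats.

Fifth, I'll fix a limit for meaningful excess from how much naive rats vary on retesting. If ligated rats score high and the full confidence interval for sham minus naive sits under that limit, I can write "recovered on this measure". Anything else means presenting maps against both controls with no recovery claim.

I can't go back for missing baseline scans, so I'm booking the scanner for three groups now.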